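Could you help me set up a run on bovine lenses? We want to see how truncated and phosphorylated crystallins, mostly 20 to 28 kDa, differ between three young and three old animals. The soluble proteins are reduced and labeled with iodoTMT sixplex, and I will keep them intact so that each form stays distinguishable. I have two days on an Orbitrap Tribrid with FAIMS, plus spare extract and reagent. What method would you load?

Give every precursor two MS2 scans, one with CID at 25% normalized energy to identify it and one with HCD at 80% to read its reporters. This choice matters most because whole proteins release reporters efficiently only at energies too harsh for sequencing. A single stepped HCD scan at 30/40/50% may fully quantify just a quarter of your cysteine-containing identifications, despite believable ratios. Splitting the jobs costs roughly 30% of identifications but about doubles the number quantified.

1. Check your target sequences for cysteine. Any crystallin or truncation product without one carries no tag and needs another assay.
2. Isolate with a 2 m/z window. Going wider admits more interference, while going much narrower sacrifices signal for little return.
3. Step the FAIMS compensation voltage to improve yield and lessen ratio compression. Include less negative values, since the more negative ones favor smaller species.
4. Run a pilot on the first morning. Count the share of cysteine-containing identifications with six reporters, expecting only about 60% even now. Multiply identifications by the cysteine-containing fraction and by that share to forecast your yield.
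5. Label spare extract at known ratios and mix it with a different proteome labeled equally in every channel. Any drift of the known ratios toward 1:1 measures compression.
6. Use FLASHDeconv to combine reporters from scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, including scans without an identification.
7. Compare ages using only cysteine-containing forms with all six channels. Reporters attached to a cysteine-free form point to co-isolation.
8. If coverage is inadequate, fractionate the pooled sample, bearing in mind that doubling the yield can take seven or eight times as long.

These settings come mainly from bacterial material on one instrument, and few alternatives have been explored. Let your lens pilot decide whether the energies need adjusting.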